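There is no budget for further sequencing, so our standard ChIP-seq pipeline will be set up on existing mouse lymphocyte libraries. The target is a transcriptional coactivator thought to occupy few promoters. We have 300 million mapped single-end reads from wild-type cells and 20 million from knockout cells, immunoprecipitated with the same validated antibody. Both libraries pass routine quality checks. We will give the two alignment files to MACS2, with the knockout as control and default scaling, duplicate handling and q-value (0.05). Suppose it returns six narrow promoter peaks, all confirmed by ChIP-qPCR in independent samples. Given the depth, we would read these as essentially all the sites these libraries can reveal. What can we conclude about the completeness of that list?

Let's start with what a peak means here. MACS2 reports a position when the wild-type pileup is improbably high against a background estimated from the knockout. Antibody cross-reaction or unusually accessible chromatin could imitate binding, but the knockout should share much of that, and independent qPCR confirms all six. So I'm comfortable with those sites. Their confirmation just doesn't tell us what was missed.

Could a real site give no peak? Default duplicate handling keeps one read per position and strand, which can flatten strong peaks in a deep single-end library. That filter will bite much harder on 300 million reads than on 20 million, and only afterwards does MACS2 scale the wild type down to match the knockout. So we're assuming that a huge library, filtered and divided, reveals at least everything a small one would. Nothing guarantees that, and we can test it with the files we have.

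I couldn't predict the outcome from the algorithm alone. It has been observed experimentally that, with an imbalance this large, throwing away most ChIP reads can increase the number of real peaks called, sometimes nearly doubling a short list. Flattened peaks over a growing background might be why, though that hasn't been established. Support for the effect is limited, so we should measure it here.

Let's take about five random tenths of the wild-type alignments, with duplicates still in, and run each against the whole knockout at the same q-value. If the same extra promoters keep appearing, as I suspect they will, the full-depth run was missing them. I'd build the pipeline on those recurring calls and verify the newcomers by ChIP-qPCR in independent samples. Six is a lower bound, and we can't describe it as everything these libraries can reveal.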